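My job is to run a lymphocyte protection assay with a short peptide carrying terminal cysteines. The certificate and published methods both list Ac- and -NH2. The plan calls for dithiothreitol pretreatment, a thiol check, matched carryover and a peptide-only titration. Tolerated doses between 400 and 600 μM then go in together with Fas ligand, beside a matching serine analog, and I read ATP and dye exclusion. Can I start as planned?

Disulfides forming in storage would be the obvious problem, but the reduction and thiol check deal with them. I am also relying on another laboratory's finding with separately made material, which goes wrong when one name conceals two compounds. For this kind of peptide the stakes are high, because the acetylated, amidated form can protect cells that the free-ended form severely harms.

That reversal requires uncapped material, though. Ac- and -NH2 on my certificate mean that both ends are blocked, just as in the methods. The cell type, death pathway and dose range are also those in which the capped, reduced form works. I have nothing to reorder or add, so I'll start with this peptide and follow the plan.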